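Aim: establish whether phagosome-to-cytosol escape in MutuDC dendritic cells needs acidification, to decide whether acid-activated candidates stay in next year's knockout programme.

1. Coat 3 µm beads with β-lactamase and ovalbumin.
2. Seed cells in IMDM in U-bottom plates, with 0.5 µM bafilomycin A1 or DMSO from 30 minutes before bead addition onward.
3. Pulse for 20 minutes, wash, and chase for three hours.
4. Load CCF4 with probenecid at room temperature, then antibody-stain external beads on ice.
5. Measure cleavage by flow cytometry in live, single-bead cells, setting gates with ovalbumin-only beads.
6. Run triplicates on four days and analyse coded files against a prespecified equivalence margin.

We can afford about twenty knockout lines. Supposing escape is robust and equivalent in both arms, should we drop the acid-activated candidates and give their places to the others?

Your decision rests on equal cleavage meaning equal escape, so it matters what else each treatment does to the signal. Probenecid, room-temperature loading and staining on ice affect dye retention and trafficking, but they follow the chase and apply to both arms. Bafilomycin may alter uptake or survival, which gating on live cells with one internal bead largely handles. Reacidification after washing is unlikely because the drug stays present.

The harder problem is that β-lactamase is itself a protein inside a digestive compartment. By raising the pH, bafilomycin also restrains acid-dependent proteases, potentially leaving more active enzyme available to escape over three hours. As a rough illustration, a threefold fall in escape efficiency could be hidden by a threefold rise in surviving enzyme. Because a little cytosolic enzyme can cleave much of the CCF4, the percentage of positive cells may flatten any remaining difference, so the cancellation need not be exact. Ovalbumin-only beads and an equivalence margin cannot reveal this.

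Nothing in the plan shows that phagosomal pH actually differs between arms, either. The dose is generous, so outright drug failure is unlikely, but dendritic cell phagosomes can acidify only weakly. If they stay near neutral while escape proceeds, that argues against an acid requirement. If both arms remain mildly acidic, equivalence says little. A mistaken negative would remove the right genes from a whole year's programme.

I would not drop the candidates on this result alone. I am fairly sure masking is a credible risk, though I cannot predict its size, so I would add two checks. First, measure phagosomal pH in both arms through the chase using calibrated ratiometric beads. Second, measure surviving β-lactamase activity with nitrocefin in lysates of sorted cells carrying only internal beads, normalized per bead. If treated phagosomes stay near neutral, enzyme survival is similar and escape remains equivalent, reassign the places; otherwise, keep the strongest acid-activated candidates.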